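Living systems clear away the evidence of their own responses, so the longer you wait, the more you can miss. Pulse DNA into stem cells, and the vesicles they secrete can carry the most messenger RNA within hours. Come back tomorrow and you'll find vesicles with much less cargo, possibly because the cells have got over the shock.

Or put seedlings on agar containing rapamycin. Their roots slow down, then can pick up again, perhaps as the drug precipitates. Measure once, near the end of the week, and you'll underrate the drug. The mechanisms differ, but both times you arrived after the interesting part.

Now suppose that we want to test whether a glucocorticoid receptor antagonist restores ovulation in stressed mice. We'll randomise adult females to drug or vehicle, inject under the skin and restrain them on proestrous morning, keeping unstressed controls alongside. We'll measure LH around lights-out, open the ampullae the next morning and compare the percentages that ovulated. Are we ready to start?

Notice that we disturb the animal one day and inspect it the next, trusting the evidence to wait. But oocytes in the ampulla are as temporary as that cargo or that slowed growth. If some vehicle-treated mice ovulate early, we'll call them blocked, and a drug that merely corrects timing will seem to restore ovulation.

And some stressed mice with flat evening LH and an empty ampulla really do have oocytes further down. They apparently ovulated early, though nobody knows the trigger. So those two negatives can't establish failure.

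Here we're luckier than the botanist, because our missing evidence is still in the specimen. Before starting, amend the dissection. Take both oviducts whole, 16 to 17 hours after the expected LH peak. Whenever an ampulla is empty, work through the entire tube with fine needles, and record how many oocytes you find and where, before calling any mouse negative.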